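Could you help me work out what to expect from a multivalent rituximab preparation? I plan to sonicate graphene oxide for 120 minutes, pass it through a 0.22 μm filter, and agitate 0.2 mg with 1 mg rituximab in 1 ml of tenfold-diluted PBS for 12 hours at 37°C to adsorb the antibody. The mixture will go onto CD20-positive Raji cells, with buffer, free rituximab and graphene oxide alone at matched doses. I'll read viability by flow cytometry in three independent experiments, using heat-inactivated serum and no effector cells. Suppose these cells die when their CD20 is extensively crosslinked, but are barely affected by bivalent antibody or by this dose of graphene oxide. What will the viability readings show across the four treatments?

Graphene oxide adsorbs antibodies through many hydrophobic, electrostatic and hydrogen-bonding contacts, and dilute PBS limits salt-driven aggregation while it loads. Each small sheet can carry many rituximab molecules. Some will face the wrong way, but enough should have exposed binding arms to gather many CD20 molecules together.

At five times as much antibody as carrier by mass, some rituximab may remain free and compete for CD20. It would have to exclude the sheets to prevent killing, which is unlikely because a sheet holds on through many contacts at once and gains sites as individual antibodies let go.

You should therefore see a clear fall in viability only with rituximab on graphene oxide. Buffer-treated cells will remain highly viable, and both free rituximab and graphene oxide alone will be close to that baseline. Heat-inactivated serum and the absence of effector cells remove complement lysis and cell-mediated killing, leaving crosslinking as the route to death. The percentage killed will depend on dose and exposure time, but the pattern should repeat across all three experiments.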